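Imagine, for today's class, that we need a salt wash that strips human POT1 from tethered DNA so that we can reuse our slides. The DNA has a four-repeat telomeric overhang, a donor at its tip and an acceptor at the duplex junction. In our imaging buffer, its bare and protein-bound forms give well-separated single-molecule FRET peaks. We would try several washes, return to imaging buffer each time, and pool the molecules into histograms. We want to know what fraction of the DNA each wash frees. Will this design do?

It will, and it is worth seeing why, because the same design can mislead you about a different question.

Suppose you were asking whether the bound tail moves. With human POT1 on four repeats, the pooled histogram shows a steady low peak while over half the molecules fluctuate. The junction label also gives smaller swings, and putting the acceptor 4.5 base pairs inside the duplex roughly doubles the largest upward ones. For that question you would read individual traces, establish that the protein stays bound and use the inner label.

But look at what we are counting. We need to sort DNA into occupied and free, and our labels already give two well-separated peaks. A complex that spikes briefly is still an occupied DNA. Bigger spikes would add nothing to the count.

So proceed in the ordinary way. First, record bare DNA in imaging buffer to locate the free peak. Second, load POT1, rinse away the excess and record the bound peak. Third, apply a candidate wash for a fixed time. Fourth, return to imaging buffer, so that you compare every sample under the same conditions, and image fresh fields. Leave out molecules lacking a working acceptor, as you always would, since they can masquerade as low FRET.

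Fifth, build the histogram and fit the two populations using your reference peaks. The bound fraction is the bound area divided by the sum of the bound and free areas. The fraction of complexes removed is one minus the ratio of the bound fraction after washing to the bound fraction before washing. Repeat for each wash, starting with freshly loaded DNA.

Keep the single pair of labels, pool the molecules, and choose the mildest wash that restores the bare-DNA peak.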